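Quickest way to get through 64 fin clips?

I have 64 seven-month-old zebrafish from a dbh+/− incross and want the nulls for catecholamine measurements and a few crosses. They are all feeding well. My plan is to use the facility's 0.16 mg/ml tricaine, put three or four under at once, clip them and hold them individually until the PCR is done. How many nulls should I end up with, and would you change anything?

The quick answer of 16 overlooks that your bath could kill many of them. Adult dbh−/− fish often die after 0.16 mg/ml tricaine. If you typed only the survivors, you could wrongly conclude that the mutation reduces survival to adulthood, when nulls actually grow up at Mendelian ratios.

**Do the whole batch at 0.08 mg/ml, starting with fish number one.** Nulls survive that. Don't test your usual bath on a few first, since there is about a 42% chance that your first three include no null at all, and if they do include one, you may lose it.

The stock you need is target concentration × bath volume ÷ stock concentration. With buffered 4 mg/ml stock, that means 3 ml plus 147 ml of system water.

Put them under singly. Once a fish tips over and stops reacting to a soft tail pinch, clip it promptly, while the gill covers are still moving rhythmically. Book extra time and let your own fish teach you how long induction takes. Resist adding a splash more tricaine, because in-between doses have no established safety. If one won't go under, let it recover with its fin intact and work out another plan with your vet.

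After the cut, put the fish straight into fresh system water, and run water over its gills if its breathing stumbles. See it swimming properly, then visit again that evening and the next morning.

The advice comes from one lab's everyday experience, without death counts, so verify it as you go. Take tissue from anything that dies, and sort deaths and wake-up times by genotype. Living and dead together should include 64/4 = 16 nulls, with a standard deviation of √(3 × 64/16), about 3.5. Losses mainly among nulls suggest the procedure is responsible.

As for crosses, nulls sometimes die during or just after mating. Use hets for line maintenance, and when you do breed nulls, have extras, disturb them little and check them afterward.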